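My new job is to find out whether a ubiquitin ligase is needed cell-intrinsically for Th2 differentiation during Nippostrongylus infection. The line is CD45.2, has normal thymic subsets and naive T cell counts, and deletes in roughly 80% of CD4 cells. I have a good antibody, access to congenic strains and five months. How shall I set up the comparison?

A developmental defect would be the usual fear, but the normal thymus and naive counts make that unlikely.

More awkward is that I'm knocking out the gene in cells that both send and receive the differentiation signal. If most stop sending, even a perfectly capable receiver may sit idle. My undeleted 20% could fail with the others, probably starved of IL-4, and I'd be tempted to call the ligase dispensable within the cell.

So a tie between escapers and deleted cells can't exclude an intrinsic need. I'll check escapers against separate infected controls, but the answer must come from mixed chimeras. I'll put equal amounts of mutant and CD45.1/CD45.2 control marrow into irradiated CD45.1 hosts, expecting 60% competent cells, and wait at least eight weeks. After infection I'll exclude host cells and compare GATA3+ IL-4+ frequencies in ligase-negative mutant and control donor cells, paired by mouse. If the control donor responds poorly against control-only chimeras, I'll need less mutant marrow. If it responds well and the mutants still lag, the defect is intrinsic.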